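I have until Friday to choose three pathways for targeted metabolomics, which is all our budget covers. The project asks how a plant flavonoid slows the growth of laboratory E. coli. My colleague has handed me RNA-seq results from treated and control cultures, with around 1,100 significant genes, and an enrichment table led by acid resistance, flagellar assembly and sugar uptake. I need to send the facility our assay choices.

My order will only be as good as the ranking behind it. Those leading pathways move under all sorts of conditions. If I follow raw log2 fold changes (LFC), I could spend everything on habitual responders and miss a normally steady pathway pushed far beyond its range.

I therefore need each gene's transcriptional plasticity (TP). I'll normalize and filter several hundred diverse E. coli samples, then fit the standard deviation of log2(RPKM + 1) against its mean by LOESS (span 0.7, degree 1). Residual plus average fit gives TP.

If |LFC| rises with TP among our significant genes, I'll fit log10|LFC| against log10(TP) for increases and decreases separately (span 0.5, degree 1). Each gene gets sign(LFC) × (10^residual + 10^(that direction's mean fit)). After checking that the correlation has gone, I'll run enrichment on both scores and raw LFC.

I'll shortlist pathways that persist or newly appear at adjusted P < 0.1. This isn't proven better than Wald ranking, so I'll show that too and treat the metabolite assays as the independent test.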